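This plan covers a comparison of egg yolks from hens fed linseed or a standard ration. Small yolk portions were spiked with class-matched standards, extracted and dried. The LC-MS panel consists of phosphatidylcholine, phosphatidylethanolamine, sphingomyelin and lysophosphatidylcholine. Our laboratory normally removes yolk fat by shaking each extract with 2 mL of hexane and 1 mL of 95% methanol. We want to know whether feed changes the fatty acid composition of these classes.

We will use the laboratory's normal cleanup unchanged. The water in 95% methanol becomes a concern when ceramides are being measured, because it pushes them into the hexane and can cost more than half their signal relative to anhydrous methanol. Cholesterol and diacylglycerols are also partly lost to hexane. Our panel contains none of these. All four target classes favor methanol at 5% water, including sphingomyelin, whose polar head group keeps it there despite its ceramide backbone. Lowering the water content would therefore offer no useful gain.

Each tube will be vortexed three times for 30 seconds each and centrifuged for five minutes. The lower layer will be dried under nitrogen at 30°C and reconstituted for injection. Samples from both feeds will be run in random order, with a pooled quality control sample to monitor drift and residual triglyceride, since yolk is very fatty.

We will normalize each species to its class standard, express it as a share of its class, and compare feeds with the hen as the experimental unit.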